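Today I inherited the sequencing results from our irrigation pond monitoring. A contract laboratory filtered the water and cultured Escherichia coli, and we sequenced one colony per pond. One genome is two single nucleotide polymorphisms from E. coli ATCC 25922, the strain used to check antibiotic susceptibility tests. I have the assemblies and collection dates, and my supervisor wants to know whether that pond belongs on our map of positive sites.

A control strain's descendants can live outside laboratories and still have core genomes indistinguishable from the stocks. That is known for Salmonella Typhimurium ATCC 14028. Evidence for other strains is thin, so I cannot assume it for this E. coli, but deleting the pond on distance alone could hide a real positive.

My first job is therefore to find close database relatives and verify their sources, dates and places with the submitters. Independent recoveries by laboratories that do not use ATCC 25922 would support circulation.

Just as important is whether the contractor or our own group keeps the strain, and when it was handled. Manual work alongside our filters would make contamination more plausible.

I will also compare whole assemblies, after removing contaminating DNA and sequencing controls. An engineered marker would point to a laboratory, and a new natural plasmid or prophage would favour time outside. Finding neither would settle nothing.

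Finally, I will ask about livestock and laboratory waste near the pond and send fresh water elsewhere for culture. Until then, I will map it as provisional, with its source unresolved.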